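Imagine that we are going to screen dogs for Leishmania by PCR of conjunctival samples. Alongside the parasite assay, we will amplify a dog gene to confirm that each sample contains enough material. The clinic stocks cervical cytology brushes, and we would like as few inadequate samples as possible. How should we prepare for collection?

First, try a small flocked swab against that brush. Stiffer need not mean more DNA: in anaesthetised cats with healthy eyes, at least one such swab averages five to six times the brush's host yield. Dogs may differ. Take 8 to 10 healthy dogs, randomise one device to each eye, and fix strokes and contact time. Extract as usual and compare cycle thresholds for a single-copy dog gene within each animal. Whether you find more Leishmania needs testing in infected dogs. For yield, take the swab if its thresholds are clearly lower; otherwise keep a clearly better, well-tolerated brush, or let handling and welfare decide.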